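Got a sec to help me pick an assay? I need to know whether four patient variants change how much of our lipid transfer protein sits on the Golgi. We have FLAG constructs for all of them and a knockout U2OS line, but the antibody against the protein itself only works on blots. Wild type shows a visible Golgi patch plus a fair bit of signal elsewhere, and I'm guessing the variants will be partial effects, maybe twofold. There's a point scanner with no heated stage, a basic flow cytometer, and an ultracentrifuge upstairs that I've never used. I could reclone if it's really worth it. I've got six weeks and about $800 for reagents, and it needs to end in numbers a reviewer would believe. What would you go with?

I'd use anti-FLAG immunofluorescence in fixed knockout cells on the point scanner. It should resolve twofold changes within budget, without recloning.

- Transfect wild type and variants at low DNA doses, including untransfected cells for background.
- At 24 hours, fix in 4% PFA for 15 minutes, permeabilize in 0.1% Triton, and co-stain mouse anti-FLAG with rabbit anti-giantin.
- Acquire unsaturated stacks at identical settings. Measure background-subtracted FLAG inside the giantin mask as a fraction of whole-cell FLAG.
- Compare cells with similar expression, since Golgi binding can saturate.
- Measure about 50 cells per construct in four independent transfections, analysing experiment means by repeated-measures ANOVA with Dunnett's test.

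Blot once to check variant stability. If expression is too uneven, make stable pools, starting selection in week one as insurance.

If cytosolic haze hides a variant's Golgi patch, try brief, cold digitonin extraction before fixing. Results vary, so check that the wild-type patch survives, and measure fractions only in unextracted cells.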